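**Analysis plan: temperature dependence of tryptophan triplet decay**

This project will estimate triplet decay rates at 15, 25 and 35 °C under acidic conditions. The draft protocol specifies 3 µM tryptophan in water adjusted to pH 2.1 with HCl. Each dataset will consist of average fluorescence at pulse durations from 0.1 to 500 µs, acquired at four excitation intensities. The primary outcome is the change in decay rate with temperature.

Conventional fitting attributes all microsecond change to dark states, overlooking the 0.5–10 µs fluorescence increase that hides the triplet in unbuffered acid. That increase likely reflects slow photoinduced protonation shifts, whose temperature dependence could confound our outcome.

We will therefore amend the protocol to include 40 mM HEPES at pH 2.1, where it evidently promotes rapid proton exchange despite lying outside its customary range. Because adequacy at every temperature is unproven, each will receive a 0–40 mM series at peak intensity. Global fitting will proceed only where the increase is gone and further HEPES leaves the shape unchanged.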